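An efflux assay is meant to show how quickly a preloaded drug leaves cells. I read that with the transporter OCT1, a second substrate added outside to speed the exit can delay it. It possibly gets in and ties up the transporter from the inner side.

My other reading was on test strips that use one antibody both to label a target and to catch it. Extra labelling antibody can give a fainter line, probably by leaving too few free sites for catching. Each time, a supposed aid seems to use up capacity needed for the real job.

Now I have next month to organise.

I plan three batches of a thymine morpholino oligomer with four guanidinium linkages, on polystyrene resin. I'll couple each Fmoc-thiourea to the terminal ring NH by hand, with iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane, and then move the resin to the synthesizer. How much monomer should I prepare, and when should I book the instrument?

Both estimates assume that my activated monomer has only one taker. But the carbodiimide is limited, like the transporters and the sites on the target, and the base can use it too. TMP and my chain end are both secondary amines, and TMP's bulk doesn't stop it reacting. Its adducts are the major side products in this coupling. I would be losing monomer at all four linkages, and three consistent batches wouldn't expose a loss that they all shared.

Lowering the dose can rescue a strip, but here it leaves the competitor present. I'll switch to N-ethylmorpholine, which is tertiary and makes no stable adduct. A large excess gives better yields without stripping Fmoc. First I'll try 5, 10 and 20 equivalents on the dimer, with the thiourea added last, and take the loading where the yield flattens. Then I'll confirm it on a little resin, and base the monomer quantity and the booking on that coupling.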